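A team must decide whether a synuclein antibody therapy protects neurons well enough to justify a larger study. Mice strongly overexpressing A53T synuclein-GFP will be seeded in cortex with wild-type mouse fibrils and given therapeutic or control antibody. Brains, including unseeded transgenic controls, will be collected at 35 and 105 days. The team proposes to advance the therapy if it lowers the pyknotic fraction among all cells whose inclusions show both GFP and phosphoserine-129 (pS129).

**1. Would a lower pooled fraction show that neurons were protected?**

It would not. In these mice, about half of inclusions are neuronal before 50 days and about 90% are astrocytic later. Median survival after an inclusion forms is about a week for neurons and over 80 days for non-neuronal cells. Fixed sections omit cells already cleared, so a group that has lost many neurons can still show little pyknosis. Identify hosts with NeuN, GFAP and Iba1, and analyse each cell type at each time.

**2. Could the double-positive rule miss dying cells?**

The best guess is that it misses some, since a small subset of GFP inclusions can lack pS129, often in pyknotic cells. The rule lowers the fraction by q(a − b), where q is the negative share and a and b are the pyknosis rates among negatives and positives. Suppose q is 0.05, a is 0.42 and b is 0.02. The rule would then turn 4% into 2%. Unequal omissions between treatment groups could mimic or mask a benefit.

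To find out, set thresholds on unseeded controls and call intense, compact GFP inclusions blind to pS129 and treatment. Then score pS129 and DAPI nuclear shape, and calculate both fractions for every mouse.

**3. Which count should guide the decision?**

That depends on the negatives, which could be aggregates, engulfed debris or condensed non-fibrillar GFP. Apply an amyloid dye spectrally separate from DAPI and GFP, and check whether they lie within microglia or other engulfing cells. If they bind dye, are not engulfed and raise the estimate, try GFP morphology as the definition, with pS129 recorded separately. If the estimates agree, the original rule can stay.

Report both, with unconfirmed negatives listed apart. Base the decision on the neuronal results, supported by counts of surviving neurons, and do not advance the therapy on the pooled fraction alone.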